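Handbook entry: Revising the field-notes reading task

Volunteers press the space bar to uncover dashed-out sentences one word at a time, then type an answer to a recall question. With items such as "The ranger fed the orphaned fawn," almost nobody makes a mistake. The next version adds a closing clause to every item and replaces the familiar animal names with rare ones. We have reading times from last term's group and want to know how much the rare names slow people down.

1. Collect a new familiar-name baseline with the same closing clauses. Lengthening a sentence can cut reading times on its unchanged words by about a quarter, even while recall gets worse. Against last term's data, that speedup could hide or reverse the cost of rare names.
2. Match total length even if you analyze only early words. Material added at the end can affect them too, possibly because the dashes show how much is coming, although that explanation is untested.
3. Keep trial counts, fillers and question types equal, because readers speed up with practice, especially on words that are never probed. These effects are much smaller than that of length.
4. To check the length effect in our materials, randomly assign some new volunteers to short, familiar-name items. On shared words in the familiar-name conditions, fit `log(RT) ~ length * trial + (1 | participant) + (1 | item)`, with trial standardized, short coded −0.5 and long +0.5. The length coefficient b gives a percentage change of 100 × (exp(b) − 1).
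5. Refit without the formerly final word, since it also loses its end-of-sentence pause.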